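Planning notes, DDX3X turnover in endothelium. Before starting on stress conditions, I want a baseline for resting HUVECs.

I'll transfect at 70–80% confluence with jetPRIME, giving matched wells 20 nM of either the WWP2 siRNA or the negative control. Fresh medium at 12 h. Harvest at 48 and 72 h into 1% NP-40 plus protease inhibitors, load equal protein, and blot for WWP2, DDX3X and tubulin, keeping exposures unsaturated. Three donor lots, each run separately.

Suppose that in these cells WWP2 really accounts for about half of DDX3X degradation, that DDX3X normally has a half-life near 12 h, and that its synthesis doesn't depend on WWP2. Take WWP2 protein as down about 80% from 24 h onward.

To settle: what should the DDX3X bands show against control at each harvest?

Removing 80% of an enzyme responsible for half of degradation leaves 60% of the original rate. The DDX3X half-life therefore lengthens from 12 to 20 hours, and its level climbs towards 1.67 times control, covering about 56% of that rise by the first harvest and 81% by the second.

Partial sequence matching could let the siRNA silence other transcripts, but it would have to shift DDX3X by tens of percent to alter this picture. Nothing suggests that here, and a second siRNA would check attribution.

Among the handling steps, twelve hours with cationic jetPRIME can stress HUVECs, and stress can move DDX3X into granules that might pellet after NP-40 lysis. However, controls receive the same exposure, and 36–60 hours in fresh medium should allow transient granules to disperse. NP-40 should extract the largely soluble DDX3X and tubulin equally from both groups.

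The DDX3X bands should be modestly stronger than control after tubulin normalisation, at roughly 1.4-fold at 48 hours and 1.5- to 1.6-fold at 72 hours, with WWP2 near one fifth of control. The small difference between harvests may not be resolved by blotting.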